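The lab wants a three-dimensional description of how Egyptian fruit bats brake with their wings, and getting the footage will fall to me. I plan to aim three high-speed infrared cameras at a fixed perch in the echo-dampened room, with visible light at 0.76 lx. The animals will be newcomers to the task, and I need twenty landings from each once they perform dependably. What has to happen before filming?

Dependable landings in near darkness come readily to bats that have already learned the task in the light. If I start mine at 0.76 lx, even 100-odd trials won't bring them to 80%, echolocation or not, and I'll be filming unreliable performers.

So I'll train at 28 lx to at least 80% on two straight days, add about 90 lit flights, and then retrain to that mark at 0.76 lx. I must choose the perch position beforehand. They remember it, and sliding it 15 cm for better framing would leave about half the dim trials without a landing.

Is this sure to work? For this species, room type and lighting, it does work, and I expect a quick return to about four landings in five. I can't guarantee every individual, though. If one gets stuck, I'd try extra lit practice or gradual dimming, without knowing that either will help. Nor could I count on it with infrared alone and no visible light. I'll train lit, keep the filming level at 0.76 lx, and move the cameras whenever the framing needs adjusting.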